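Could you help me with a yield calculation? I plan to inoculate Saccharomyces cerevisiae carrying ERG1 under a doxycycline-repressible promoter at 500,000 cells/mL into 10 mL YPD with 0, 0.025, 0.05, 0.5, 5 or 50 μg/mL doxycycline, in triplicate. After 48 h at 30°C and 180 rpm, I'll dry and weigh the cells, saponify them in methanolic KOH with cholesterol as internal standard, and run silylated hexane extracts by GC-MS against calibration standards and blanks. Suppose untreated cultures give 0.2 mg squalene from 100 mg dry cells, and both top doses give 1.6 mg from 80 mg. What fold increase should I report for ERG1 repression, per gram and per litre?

The ratio holds if squalene is recovered equally well from treated and untreated cells, so it is worth following it from the culture to the detector. At the source, doxycycline could conceivably disturb sterol synthesis independently of the promoter. However, yeast generally tolerates these concentrations well, and restricting Erg1 directly blocks the step that consumes squalene. An off-target effect would have to be large to explain much of a tenfold rise, and the identical results at 5 and 50 μg/mL fit saturated repression much better. The parental strain at 50 μg/mL would confirm this, but I would expect little change.

Once made, squalene sits mainly in lipid droplets and membranes. It is practically insoluble in YPD, so little should leave with the supernatant unless cells lyse extensively, which a modest 20% drop in biomass does not suggest. It is not esterified, survives ordinary saponification and partitions strongly into hexane. Silylation leaves it unchanged, and your calibration standards account for its different response relative to derivatised cholesterol.

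Drying is the step that the internal standard cannot correct, because cholesterol goes in afterwards and squalene can oxidise in warm air. An equal fractional loss would cancel in the ratio, though, and even losing 10% more from the controls would only move tenfold to about elevenfold. With gentle, identical drying and both peaks within the calibrated range, this should not alter the conclusion.

Untreated cultures contain 0.2 mg in 0.100 g, or 2 mg/g, while repressed cultures contain 1.6 mg in 0.080 g, or 20 mg/g. In 10 mL, those amounts correspond to 20 and 160 mg/L. Report a tenfold increase per gram of dry cells and an eightfold increase per litre, at 48 h and relative to the same engineered strain without doxycycline. The gap between the two figures reflects the 20% lower biomass.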